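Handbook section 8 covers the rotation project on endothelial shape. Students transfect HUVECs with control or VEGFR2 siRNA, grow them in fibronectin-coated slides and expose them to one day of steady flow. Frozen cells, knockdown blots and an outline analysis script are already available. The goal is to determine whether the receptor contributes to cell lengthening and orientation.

1. Prepare both M199 and EBM-2 with 2% serum. VEGFR2 depletion impairs alignment and elongation in M199, even without growth supplements, whereas EBM-2 alone would suggest no requirement.
2. Change media four hours before applying 15 dyn/cm², using the same donor so that only the base differs.
3. Run Tie-2 siRNA alongside, because it should impair both responses in either base.
4. Judge dependence by shape, since shear phosphorylates VEGFR2 in EBM-2 too.
5. Test the medium-by-knockdown interaction across replicate channels, because this effect has had little independent confirmation.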